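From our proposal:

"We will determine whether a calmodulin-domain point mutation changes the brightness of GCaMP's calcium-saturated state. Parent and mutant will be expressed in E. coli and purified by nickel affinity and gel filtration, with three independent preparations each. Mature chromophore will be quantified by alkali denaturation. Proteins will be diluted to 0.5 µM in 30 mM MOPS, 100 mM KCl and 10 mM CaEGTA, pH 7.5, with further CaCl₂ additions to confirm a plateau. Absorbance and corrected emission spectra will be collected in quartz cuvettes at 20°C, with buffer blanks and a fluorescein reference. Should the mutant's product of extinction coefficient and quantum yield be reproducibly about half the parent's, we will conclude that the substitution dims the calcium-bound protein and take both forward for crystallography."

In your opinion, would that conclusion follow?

The product of extinction coefficient and quantum yield measures light emitted per counted chromophore, so the question is whether an equally bright mutant could appear half as bright. Poor folding or maturation would do that if you normalized to total protein. Alkali denaturation counts only mature chromophore, however, so immature protein and colourless contaminants drop out, while gel filtration removes most aggregates.

Incomplete saturation is the next candidate, because a calmodulin mutation could weaken binding and leave some molecules in the dim state. Nominally equimolar CaEGTA provides free calcium of roughly tens of micromolar, which might be insufficient for a weakened sensor. Your further CaCl₂ additions address this directly, since an unsaturated mutant would keep brightening. Calcium binding to EGTA releases protons, which could dim the chromophore and imitate a plateau, but almost all the EGTA is already occupied, and 30 mM MOPS should absorb the small remainder.

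The absorbance will be low, roughly 0.02 to 0.03 over a centimetre, so baseline error could affect the separate values. It largely cancels in their product when both refer to the same wavelength, because overestimating absorbance raises the extinction coefficient and lowers the quantum yield proportionately. Such dilute samples also have little inner filtering, and any error in the shared fluorescein reference cancels between parent and mutant.

The substitution might also raise the chromophore's pKa, leaving more of it protonated and poorly excited by blue light. That would be a mechanism of real dimming at pH 7.5, and your spectra would reveal it as a larger band near 400 nm. Your conclusion does not depend on which mechanism operates.

I am fairly confident that the conclusion would follow for the stated pH and temperature. With mature chromophore counted and saturation confirmed, the risk of an artefact producing a reproducible twofold difference is small. I would go ahead as planned and, given that result, take both proteins forward for crystallography.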